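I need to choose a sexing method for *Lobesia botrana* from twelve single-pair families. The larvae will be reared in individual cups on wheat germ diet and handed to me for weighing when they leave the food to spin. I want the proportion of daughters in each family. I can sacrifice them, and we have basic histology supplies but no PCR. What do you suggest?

With those supplies you may be drawn to sex chromatin staining, so consider when you receive the animals. They will be at the end of larval growth, and you would be classifying some by the lack of a cellular feature. Features that are dependable in young tissue need not persist in older tissue, and wherever they lapse, the default category gains members that don't belong.

Your default would be "son", so ordinary families could appear short of daughters. Larvae ready to spin are fifth instars, and in *L. botrana* their large nuclei show a tiny W body or none, although it is clear in third-instar females. Even flawless staining cannot make such a negative proof of maleness. In adults the body is fragmented.

After weighing, open each larva and identify testes or ovaries. Alternatively, return it to its cup and sex the pupa or adult by its morphology. Keep any that die unsexed or can't be read as undetermined. For a family of N, with F daughters and U undetermined, give the proportion of daughters as lying between F/N and (F+U)/N.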